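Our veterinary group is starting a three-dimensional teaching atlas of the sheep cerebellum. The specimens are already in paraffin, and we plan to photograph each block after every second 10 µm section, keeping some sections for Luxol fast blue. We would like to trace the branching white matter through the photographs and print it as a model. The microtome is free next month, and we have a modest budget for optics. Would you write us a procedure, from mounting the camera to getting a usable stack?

Spend most of your preparation on the lamp position. A camera facing the block sees buried folia through the wax, which would blur your branches together. Imaging the surface reflection avoids that, but perfect mirror alignment yields little besides blade marks.

1. Mount the block with its long axis horizontal. Place a broad, even lamp on one side and a camera with a telecentric lens on the other, each at Brewster's angle. This is arctan(n) for refractive index n, or about 57° from the normal. Turn a polarizer on the lens to transmit the s-polarized reflection.
2. Trim until both cortex and white matter lie at the surface.
3. Without touching the camera or polarizer, move the lamp up a few degrees and tilt it down toward the block. This is what brings out the anatomy.
4. Photograph that face at several lamp heights. Washed-out folia behind strong lines call for more offset, while ghosts of uncut folia call for less. Keep the best contrast with negligible ghosting. Some lines should be tolerated, as going far enough to lose them lets deep tissue back in.
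5. Secure the lamp and identify white matter by its branching shape. It can switch between lighter and darker than cortex when the lamp moves.
6. Photograph a grid in the cutting plane, collect the series, and undo foreshortening with an affine transform fitted to the grid.
7. Align the frames using only shifts along the microtome's travel.
8. Try normalizing each column against its neighbors and, separately, masking the stripes' Fourier band while preserving the center. Use median filtering with both and keep whichever is cleaner.
9. Inspect side views of the stack for smearing in depth, and compare your tracings with the stained slides.

This lighting rests on qualitative experience with little material, so confirm on a spare sheep block that the finest branches you need are visible.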